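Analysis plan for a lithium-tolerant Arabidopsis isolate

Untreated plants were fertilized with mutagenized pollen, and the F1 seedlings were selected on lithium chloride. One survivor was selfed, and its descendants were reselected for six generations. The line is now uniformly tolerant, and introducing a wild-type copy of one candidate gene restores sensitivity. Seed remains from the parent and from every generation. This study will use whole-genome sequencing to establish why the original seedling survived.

We will sequence pooled seedlings from the founder's first selfed seed, alongside the parent, and retain heterozygous as well as homozygous calls. The founder may have survived through two heterozygous, recessive loss-of-function mutations. Reselection could have fixed one that suffices when homozygous while an embryo-lethal partner dropped out. Uniform tolerance and single-gene rescue cannot exclude this history, and sequencing generation six could miss it.

Filters will admit missense, nonsense, splice and frameshift variants, including those in essential genes, at fractions well below 0.5, or absent from later seed. Every mapped candidate will be knocked down in wild type on lithium, with negative results treated as inconclusive.

We will recreate the leading allele and test both zygosities. If its heterozygotes match the founder, the search ends. Otherwise, we will compare large numbers of double and single heterozygotes at the original concentration, taking survival of only the doubles as support. Lethal alleles will be maintained in genotyped heterozygous plants. Because the evidence for partner loss is sparse and comes from worms, our conclusions will rest on these reconstructions.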